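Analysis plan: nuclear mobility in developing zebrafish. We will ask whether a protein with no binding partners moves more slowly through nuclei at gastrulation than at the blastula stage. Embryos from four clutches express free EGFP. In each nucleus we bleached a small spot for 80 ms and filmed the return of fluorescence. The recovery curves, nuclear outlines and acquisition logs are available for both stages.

For each stage, we will simulate the logged bleach duration and imaging delay, initially fitting one diffusing component. That coefficient alone could mislead: a few percent of slow molecules, bleached disproportionately because they linger in the beam, can lower it while the majority moves as before. Laboratories disagree about whether free nuclear EGFP has such a pool, so we will check our averaged residuals, especially the earliest frames. A slow component will be retained only where it removes a mismatch recurring across clutches. We will then compare the fast coefficient and slow fraction separately.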